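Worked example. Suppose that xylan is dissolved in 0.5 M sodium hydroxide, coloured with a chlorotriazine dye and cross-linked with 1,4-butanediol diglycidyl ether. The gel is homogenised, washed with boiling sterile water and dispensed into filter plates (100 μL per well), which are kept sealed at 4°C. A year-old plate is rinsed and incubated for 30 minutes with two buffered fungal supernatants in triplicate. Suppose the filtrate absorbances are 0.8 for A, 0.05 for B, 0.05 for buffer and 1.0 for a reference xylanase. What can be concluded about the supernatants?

Colour reaches the filtrate when the insoluble network is cut into soluble dyed fragments, so it is worth asking what else could release or retain it. Boiling, homogenising and a year of wet storage could free dye or fine particles. However, the dye and ether cross-links are covalent and stable in the cold, the plate was rinsed, and buffer reads only 0.05. The reference at 1.0 shows that the gel remains digestible and the filter passes the products.

Sodium hydroxide also strips acetyl groups, while dye and cross-linker occupy some hydroxyls. This makes the assay chiefly a test of backbone cleavage, with little response to esterases or exo-acting enzymes, but it cannot create a false positive. Fungal pigment could add absorbance, although it would need to contribute 0.75 at the dye's wavelength, which would mean an obviously coloured supernatant.

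You can conclude that A contains xylan-degrading activity, almost certainly endo-xylanase, while B has none detectable under these conditions in 30 minutes. A's blank-corrected signal is about 79% of the reference (0.75 against 0.95), which compares dye release and need not be proportional to enzyme concentration.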